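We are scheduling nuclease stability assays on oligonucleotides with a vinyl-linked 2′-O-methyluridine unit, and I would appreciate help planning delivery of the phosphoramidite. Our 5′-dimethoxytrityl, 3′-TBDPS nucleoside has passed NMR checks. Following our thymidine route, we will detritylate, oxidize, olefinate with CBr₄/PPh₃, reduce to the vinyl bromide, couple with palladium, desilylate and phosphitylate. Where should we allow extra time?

Allow it at the beginning, for N3 benzoylation. Without that, oxidation and olefination can turn most of this uridine into a polar dead end, leaving little for your assays. The tentative explanation is that uracil consumes the aldehyde.

Before detritylation, react the nucleoside in pyridine with benzoyl chloride and diisopropylethylamine (1.5 and 1.8 equivalents) for 3–4 hours at room temperature. Plan on losing about half during oxidation and olefination even then, and verify this on a small scale before booking assays. The benzoyl withstands your remaining steps and leaves during final ammonia deprotection.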